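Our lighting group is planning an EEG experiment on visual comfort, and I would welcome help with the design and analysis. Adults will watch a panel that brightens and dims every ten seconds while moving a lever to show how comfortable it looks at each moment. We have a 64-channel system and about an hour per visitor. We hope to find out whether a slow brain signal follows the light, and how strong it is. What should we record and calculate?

Record the identical light sequence with and without the lever task. With a slowly cycling tone, continuous rating can add weak harmonics while hardly affecting the fundamental, so the standard harmonic sum could overstate the slow response. Whether this happens with light is unknown, and the unrated runs will let you check.

1. Collect 15 trials of 30 seconds in each condition, all starting at the same stimulus phase. Use an average reference and a 0.02 Hz high-pass filter.
2. Remove transients from both conditions, since a brief response repeated every cycle could contaminate the fundamental. Call the trial s0 and its 0.5-second moving mean s1. Run s1 through a 2-second median filter, followed by a Gaussian with a 1-second full width at half maximum, to obtain s2. Keep s0 − s1 + s2.
3. Fourier transform each trial and average log power across trials, giving L. Use Cz and its neighbors, and specify any occipital sites in advance.
4. Take the fundamental alone as your working score: L(0.1) − [L(0.1 − Δ) + L(0.1 + Δ)]/2, with Δ = 1/30 Hz. Test it against zero across participants.
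5. Calculate each person's phase locking as |mean(exp(iφ))|, where φ holds the trial phases. Compare the group mean with 1,000 phase randomizations.
6. Repeat both calculations at 0.2 and 0.3 Hz, and compare conditions at all three frequencies, before and after transient removal.

Harmonics that appear only with the lever should be reported on their own. If they persist during passive viewing, first try estimating them from those runs. If filtering eliminates them, measure the transients as a separate response.

Should rating alter the fundamental, take your score from passive viewing. Report no reliable slow response if the filtered fundamental is at chance, and otherwise give its score as the strength of the slow response to the panel.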